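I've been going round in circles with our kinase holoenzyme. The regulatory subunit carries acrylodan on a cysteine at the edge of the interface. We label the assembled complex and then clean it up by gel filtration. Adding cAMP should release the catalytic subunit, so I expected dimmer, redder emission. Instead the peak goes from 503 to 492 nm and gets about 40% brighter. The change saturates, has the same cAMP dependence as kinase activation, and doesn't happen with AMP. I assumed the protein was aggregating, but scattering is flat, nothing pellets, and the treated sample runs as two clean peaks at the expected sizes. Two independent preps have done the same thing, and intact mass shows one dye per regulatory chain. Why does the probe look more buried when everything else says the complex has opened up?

The probe probably is more buried. Acrylodan reports only its immediate surroundings, and at the edge of an interface it may be fairly exposed in the holoenzyme, then tuck into a hydrophobic patch vacated by the catalytic subunit. Labelling the assembled complex also favours a site that starts out accessible. Your controls argue well for normal dissociation, leaving three explanations, likeliest first:

1. The dye packs against the newly freed surface. Isolated, nucleotide-free labelled regulatory subunit should already be bright and near 492 nm.

2. cAMP binding reshapes the regulatory subunit around the dye. The isolated subunit should then turn blue and bright only when you add cAMP.

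3. The dye contacts a partner regulatory chain, if yours is dimeric. A construct lacking the dimerisation region should lose the effect, though I'd only pursue this if the mechanism matters.

Start with the regulatory peak from your column and record spectra with and without cAMP. The catch is that cAMP can stay bound through gel filtration, so stripping it may take urea treatment and refolding. Then add back excess unlabelled catalytic subunit without cAMP, which should restore 503 nm. If stripping is troublesome, try reversing the original reaction with phosphodiesterase.

Whichever it is, you have a usable activation readout. Follow the 470/530 nm ratio, calibrated against holoenzyme and saturating cAMP.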